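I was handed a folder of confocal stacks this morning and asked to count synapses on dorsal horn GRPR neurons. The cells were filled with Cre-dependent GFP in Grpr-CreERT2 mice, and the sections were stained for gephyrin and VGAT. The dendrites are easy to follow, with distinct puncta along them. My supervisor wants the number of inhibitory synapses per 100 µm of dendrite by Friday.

Seeing GRPR makes me wonder whether I need new injections. Homer stains many excitatory synapses on these cells so faintly that I would count those with Cre-dependent PSD95-tagRFP alongside the fill. But my job concerns inhibitory synapses, marked by gephyrin. Homer plays no part in that count, and PSD95 would label the wrong synapses.

I will go ahead with this folder as usual. I will mark gephyrin puncta within the filled dendrites, keep those facing VGAT boutons, divide by traced length in micrometres and multiply by 100.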